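An antibody captures protein A, and protein B comes with it. Capture B, however, and A is missing, possibly because B's tag is hidden inside the assembled complex. This is common among true membrane partners, so a rule requiring recovery in both directions shortens the membership list wrongly.

Computational drug screeners face a similar loss if they retain only receptor models that reproduce a bound molecule's crystal position. A model with an unconventional pose can screen best, possibly because its pocket accommodates other compounds. Both practices turn resemblance to the ideal example into a condition of entry.

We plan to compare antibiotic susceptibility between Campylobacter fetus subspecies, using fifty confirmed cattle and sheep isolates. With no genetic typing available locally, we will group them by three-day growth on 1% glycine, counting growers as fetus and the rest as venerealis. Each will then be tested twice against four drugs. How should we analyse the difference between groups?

The analysis inherits groups defined by one rigid condition, and such conditions strip a group of its atypical members.

| Case | Condition of entry | Wrongly excluded |
|---|---|---|
| Complex | Reciprocal capture | One-way partners |
| Screening | Crystal pose | Useful odd models |
| Venerealis group | No growth at 1% | Tolerant strains |

There is an extra cost here, because excluded strains join the comparison group. A real difference could be blurred, or a peculiarity of classical venerealis attributed to the entire subspecies.

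Settle the labels first. Venerealis, including biovar intermedius, can tolerate 1.1% glycine, so growth at 1% cannot place an isolate in the fetus group. Test duplicates at, for example, 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, verifying the cutoff with genetically typed controls of all three kinds. Add H2S and selenite tests, and repeat or refer borderline results. Then compare three presumptive groups, counting each isolate once: classical venerealis (both negative, no growth above 1.1%), intermedius (both positive, no growth above 1.1%), and fetus (both positive, growth above 1.1%).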